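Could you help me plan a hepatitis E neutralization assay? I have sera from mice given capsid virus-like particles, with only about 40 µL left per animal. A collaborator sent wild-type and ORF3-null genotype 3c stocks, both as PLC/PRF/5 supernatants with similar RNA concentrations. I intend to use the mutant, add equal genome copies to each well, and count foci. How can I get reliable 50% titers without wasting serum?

Your mutant needs detergent just as the wild type does. PLC/PRF/5 cells release it efficiently inside a lipid envelope despite the knockout, so using it untreated could waste your sera on false negatives.

First, combine 50 µL of 10% (w/v) sodium deoxycholate with each 450 µL of clarified stock, keeping a mock-treated portion. Allow 2 hours at 37°C, then ultrafilter through 50 kDa polyethersulfone at about 3,300 × g for 10 minutes and save what is retained. Put plain medium through the same process, adding buffer exchanges if it injures your cells.

Next, titrate by focus formation. Genome copies are a poor guide, since the mutant takes around five times as many to make a focus.

The evidence behind this advice is narrow, so check both portions with spare positive and negative sera. Once the positive serum neutralizes treated virus dose-dependently, pilot your mouse samples in fourfold dilutions with about 100 focus-forming units for 1 hour at 37°C. Report reciprocal 50% endpoints as activity against stripped virus, without inferring protection.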